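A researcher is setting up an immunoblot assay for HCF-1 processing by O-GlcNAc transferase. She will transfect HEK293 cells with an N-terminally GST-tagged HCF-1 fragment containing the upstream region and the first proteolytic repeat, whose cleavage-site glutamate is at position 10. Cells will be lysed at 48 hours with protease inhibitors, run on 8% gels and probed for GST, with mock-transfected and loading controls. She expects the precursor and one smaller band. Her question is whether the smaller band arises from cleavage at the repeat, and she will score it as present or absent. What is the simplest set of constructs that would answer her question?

Start with what the wild-type fragment can show alone. Because GST sits at the N-terminus, cleavage at the repeat should leave a tagged product of predictable size. However, a break in the nearby upstream sequence or prematurely ended translation could give a similar band, and inhibitors added at lysis cannot undo clipping inside living cells. She therefore needs a comparison that disables the repeat specifically. O-GlcNAc transferase uses the position 10 glutamate directly in the cleavage chemistry, so changing it to alanine should stop that reaction while leaving unrelated breakdown intact.

Next, consider whether the enzyme's sugar transfer could confuse the comparison. It glycosylates the upstream region, and an uncleavable repeat may alter how much sugar accumulates there. That could shift or broaden the precursor, but such changes should be modest, and she is scoring a separate product as present or absent. A glycosylation-site mutant would add nothing to that call.

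The tag also deserves a look, since GST dimerizes and can be clipped from its fusion partner. Dimers come apart in reducing SDS sample buffer, while free GST, at about 26 kDa, would run near the front of an 8% gel, well below a product carrying the upstream region. Both constructs share the tag anyway, and the mock lane identifies endogenous proteins recognized by the antibody.

Finally, strong expression could swamp the endogenous transferase. That would leave more precursor, but she needs only detectable product after 48 hours, so there is no reason to cotransfect the enzyme at the outset. The precursor also serves as a built-in check that the mutant was expressed.

The answer is two constructs, the wild-type GST fusion and the otherwise identical E10A mutant, run with her planned controls. If the smaller band appears with wild type and disappears with comparably expressed E10A, she can assign it to cleavage at the repeat with high confidence. If it persists, it very probably arises elsewhere.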